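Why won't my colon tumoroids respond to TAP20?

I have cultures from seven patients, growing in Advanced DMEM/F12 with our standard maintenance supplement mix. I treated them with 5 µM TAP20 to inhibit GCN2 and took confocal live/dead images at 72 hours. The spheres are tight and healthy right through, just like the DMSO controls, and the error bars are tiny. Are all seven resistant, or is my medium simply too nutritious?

A dead-cell stain reports only the death that your medium allows, and tumoroid supplement mixes often include Y-27632 specifically to stop cells dying. That ROCK inhibitor can remove essentially all the core killing from GCN2 inhibition. Tiny error bars won't reveal it when every well contains it.

Richness is a weaker suspect, because nutrient gradients can make a healthy-looking core depend on GCN2 even in full medium. If your mix contains Y-27632, do this:

1. Give the spheres roughly three days to compact, then wash out the supplement. The time needed for washout is unknown, so keep yours consistent.
2. Set up four arms per patient: DMSO and TAP20 with Y-27632, and both again without it. Make sure the withdrawn controls stay viable and similarly sized and packed.
3. Image after 72 hours. For core and rim separately, take dead-channel integrated density − (object area × mean background), and compare each TAP20 arm with its own DMSO. If the drug kills only without Y-27632, the response was masked.
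4. Find out each tumour's TP53 status and add a wild-type spheroid known to respond. Mutant or null cultures may stay negative.
5. Look for cleaved caspase-3 or cleaved PARP in the cores.
6. If nothing dies, test whether TAP20 stops ATF4 rising during starvation. Low glutamine is no positive control, as labs see both killing and protection. Any exploratory attempt needs starved DMSO wells, attention to both directions, and knockdown confirmation.
7. Assess proliferation as its own endpoint, backed by knockdown. Fed cells can use GCN2 for growth independently of ATF4, and inhibitors vary here.

Masking rests on little evidence, other labs' results are mixed, and some drug combinations kill despite Y-27632. The four arms will tell you whether it holds for your cultures. Until then, report that you detected no killing with Y-27632 present and that sensitivity is undetermined.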